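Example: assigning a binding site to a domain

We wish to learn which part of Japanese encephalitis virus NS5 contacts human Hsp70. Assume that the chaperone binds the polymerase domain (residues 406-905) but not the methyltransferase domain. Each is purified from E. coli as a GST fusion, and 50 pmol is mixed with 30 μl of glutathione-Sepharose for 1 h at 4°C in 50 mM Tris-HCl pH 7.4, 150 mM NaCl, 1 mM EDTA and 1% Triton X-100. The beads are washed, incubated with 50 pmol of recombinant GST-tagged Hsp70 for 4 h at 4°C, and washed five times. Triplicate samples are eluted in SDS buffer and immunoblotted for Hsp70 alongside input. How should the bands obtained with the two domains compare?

For the bands to report domain binding, Hsp70 must be retained only through the bait. Here, however, Hsp70 carries its own GST tag and can bind any unoccupied glutathione. Would much be available? A 30 μl portion of resin holds roughly several nanomoles of GST, so 50 pmol of bait occupies only about 1% of its capacity. During four hours, the remaining sites will capture much of the GST-Hsp70 whichever domain is present. Five washes will not remove it, and SDS will elute it in every replicate. Any real binding to the polymerase domain will add little to this direct capture.

Beads carrying GST alone would expose the problem by giving the same band. To map the interaction, we should use untagged or His-tagged Hsp70, retaining that control. Only then should the polymerase domain stand out.

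As the experiment is written, both domains will give strong Hsp70 bands of similar intensity, and the binding site cannot be assigned.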